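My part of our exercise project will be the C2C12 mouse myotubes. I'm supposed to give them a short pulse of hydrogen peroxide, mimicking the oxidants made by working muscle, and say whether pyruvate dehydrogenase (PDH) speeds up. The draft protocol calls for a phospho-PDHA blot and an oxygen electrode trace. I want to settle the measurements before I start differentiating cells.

Both readouts could fool me. In HEK293T cells, peroxide inhibits PDH through DLAT cysteine oxidation despite lower inhibitory phosphorylation and faster respiration. That isn't consistent across labs, and myotubes need their own check.

I'll blot treated and untreated samples and assay their mitochondrial lysates for pyruvate-dependent NADH formation, adding 0.2 mM GNE-140 to silence lactate dehydrogenase. Opposite changes would let me trust the blot for direction. Should activity fall with phosphorylation flat or down, I'll present activity as the answer and test DLAT oxidation next.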